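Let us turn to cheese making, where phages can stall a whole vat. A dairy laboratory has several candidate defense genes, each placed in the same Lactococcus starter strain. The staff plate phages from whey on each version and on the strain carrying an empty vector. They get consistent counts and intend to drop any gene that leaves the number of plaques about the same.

They may discard useful genes, because a phage producing fewer offspring can still make a plaque. They should first measure multiplication in broth for every combination. Give matched, equally fast-growing cultures about one phage per thousand cells. Harvest while the control titer is still climbing, after at least a hundredfold rise, remove the bacteria, and count phage on the unprotected strain. Protection is log10(control titer / defended titer), averaged over at least three independent cultures. Broth's advantage rests on one defense family in enteric bacteria, so in Lactococcus, read both assays side by side.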